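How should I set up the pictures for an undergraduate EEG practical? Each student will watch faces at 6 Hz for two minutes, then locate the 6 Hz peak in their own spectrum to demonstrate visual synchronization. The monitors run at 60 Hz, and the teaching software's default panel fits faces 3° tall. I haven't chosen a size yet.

Frame timing is the common worry, but your monitors give exactly ten frames per image. Small pictures shown briefly raise another question, since responses that depend on telling them apart can weaken, possibly through loss of fine detail. For face identity, 3° leaves only about one adult in seven significant across five fixation positions, and you would want at least 6.7°.

That problem requires a measurement of identity discrimination, though. Your students are measuring the base response to images arriving, which is almost always significant even at 3°.

Use the default panel with 3° faces and a central cross. Record the two minutes, and have students read the 6 Hz peak from the occipital channels.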